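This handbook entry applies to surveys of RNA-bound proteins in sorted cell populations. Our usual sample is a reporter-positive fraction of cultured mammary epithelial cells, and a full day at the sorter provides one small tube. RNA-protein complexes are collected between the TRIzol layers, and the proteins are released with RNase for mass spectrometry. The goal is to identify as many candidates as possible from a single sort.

1. Fix with 0.1% formaldehyde for 10 minutes, because customary 254 nm UV recovers much less protein from the same cells.
2. Add glycine to 125 mM for 5 minutes before extracting. This ends fixation, whose selectivity is established only at this mild dose.
3. Blot a pilot with and without RNase, since supporting evidence covers few markers in one cell line. SRSF1 should appear only after digestion, while actin and histone H3 should be absent.
4. Retest priority candidates with UV, because formaldehyde can also capture a binder's protein partners.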